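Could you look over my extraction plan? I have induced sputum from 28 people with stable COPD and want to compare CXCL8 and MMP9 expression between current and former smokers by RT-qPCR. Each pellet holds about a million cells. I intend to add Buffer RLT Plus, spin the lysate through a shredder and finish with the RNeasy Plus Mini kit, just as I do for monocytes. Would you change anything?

Replace the shredder with beads. Sputum bacteria probably survive the buffer, so their DNA escapes the gDNA eliminator and inflates your RNA readings. Repeated DNase treatment would degrade the RNA.

Vortex each pellet in 350–600 µL of RLT Plus with mixed 0.5 and 1.0 mm ceramic beads for 5 minutes. Spin at 12,000 × g for 1 minute, put the supernatant through the eliminator, and purify the flow-through without DNase.

The evidence is modest, so confirm clearance by universal bacterial PCR on RNA without reverse transcription, alongside a no-template control.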